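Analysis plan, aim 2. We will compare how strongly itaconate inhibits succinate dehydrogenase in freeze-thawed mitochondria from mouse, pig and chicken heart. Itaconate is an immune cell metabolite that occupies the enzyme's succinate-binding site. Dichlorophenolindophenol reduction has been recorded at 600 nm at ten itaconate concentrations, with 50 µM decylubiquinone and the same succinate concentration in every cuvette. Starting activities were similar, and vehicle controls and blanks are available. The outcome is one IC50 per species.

We will analyze the dye rates as recorded. Added decylubiquinone understates potency when an inhibitor competes with it for the quinone site, and such compounds call for succinate:cytochrome c reductase running on endogenous quinone. Itaconate binds where succinate does, so that competition is absent here.

We will subtract blanks, divide each rate by its vehicle rate, and fit v/v0 = 1/(1 + ([I]/IC50)^h), where [I] is the itaconate concentration and h is the slope. Each IC50 will be reported with its confidence interval and the succinate concentration used.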